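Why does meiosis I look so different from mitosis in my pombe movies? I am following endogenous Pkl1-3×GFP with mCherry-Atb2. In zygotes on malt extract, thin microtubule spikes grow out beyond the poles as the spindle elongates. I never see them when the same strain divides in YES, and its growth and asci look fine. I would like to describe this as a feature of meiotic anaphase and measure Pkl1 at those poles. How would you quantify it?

Spikes like these arise when Pkl1 function falls short. This fusion can support growth, rich-medium mitosis and sporulation while causing protrusions in practically every meiosis I, after an extended metaphase with a shortened spindle.

Before calling them normal, film your strain and an untagged-Pkl1 control through spindle breakdown in YES mitosis, malt-extract mitosis and meiosis I. Compare protrusions, length, speed and timing within assembly, metaphase and anaphase. Any excess over the matched control points to the tag. Measure Pkl1 only where the strains agree, most likely one minute before the metaphase plateau.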